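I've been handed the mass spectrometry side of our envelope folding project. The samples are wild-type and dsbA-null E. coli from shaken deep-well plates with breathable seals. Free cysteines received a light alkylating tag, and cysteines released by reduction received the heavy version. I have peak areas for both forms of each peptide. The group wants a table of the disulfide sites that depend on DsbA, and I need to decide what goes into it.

The natural first move is to calculate heavy/(heavy + light) and keep the sites that drop in the mutant. That would give me an incomplete table. These wells had a continuing air supply, and some DsbA substrates oxidize anyway under those conditions. A disulfide gets the same heavy tag however it arose, so deeper coverage won't recover them.

I need new cultures. I'll inoculate both strains lightly into MOPS-glucose, in screw-cap tubes closed with no headspace, and grow aerated partners the same day. Extra tubes will serve for density readings. At OD600 0.4, or earlier if growth slows, I'll uncap and immediately mix 1.8 mL with 200 µL of ice-cold 100% (w/v) TCA.

After tagging, I'll compare oxidized fractions between strains within each oxygen condition, flagging reproducible drops of 1.5-fold or more and peptides that vanish. The oxygen effect isn't widely replicated, so I'll check that OmpA shifts much further toward light in the sealed mutant. My table will show both conditions, because dependence at low oxygen doesn't establish dependence in air.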